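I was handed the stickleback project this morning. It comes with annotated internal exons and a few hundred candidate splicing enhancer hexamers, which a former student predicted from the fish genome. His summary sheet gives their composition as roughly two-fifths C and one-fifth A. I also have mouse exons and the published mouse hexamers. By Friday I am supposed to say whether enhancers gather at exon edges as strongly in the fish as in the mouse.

Two-fifths C is odd, given that many verified enhancers are A-rich and C-poor. If these hexamers encode amino acids that exon edges avoid, I could report a fish deficit that the prediction itself created, even after normalising to cores.

I'll first compare the composition of shared and fish-only motifs with coding sequence. Then I need a motif-free reference. Using codon-trimmed half-exons, I'll regress amino acid frequency on boundary distance over codons 2 to 34, splitting leucine, arginine and serine by codon block. I'll score each group's codons across all hexamer frames as (observed − expected) / SD, against random sets at genomic codon frequencies. Scores should rank-correlate negatively with slopes.

If the fish list comes out positive while fish and mouse slopes agree, I'll scan both animals with the shared motifs and with the human list, once those pass the same test. If the slopes themselves disagree, I can't borrow mammalian motifs. Passing won't prove function, and I'll only trust a species difference that survives changing lists.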